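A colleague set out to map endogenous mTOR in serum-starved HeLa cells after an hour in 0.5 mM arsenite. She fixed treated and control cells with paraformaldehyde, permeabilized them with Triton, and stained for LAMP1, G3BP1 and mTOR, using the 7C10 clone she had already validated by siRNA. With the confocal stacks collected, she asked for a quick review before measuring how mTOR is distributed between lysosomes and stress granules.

Most people would begin just as she did, with one trusted antibody and two markers. However, mTOR antibodies differ in the pools they reveal. Her clone shows lysosomal mTOR and can miss it in granules. The siRNA control supports the visible staining but says nothing about an undetected pool. Her stacks can answer the lysosomal question, and the full map needs the following steps.

1. Add an antibody known to detect granule mTOR, such as Santa Cruz sc-1549-R. This is the change that matters most. If it cannot be obtained, try antibodies against several epitopes on arsenite-treated cells.

2. Prepare identically handled coverslips for both control and stressed conditions. Stain one with 7C10 and LAMP1, and its partner with sc-1549-R and G3BP1. The two mTOR antibodies must stay apart because both are rabbit. Keep both markers on each if host species permit.

3. Stain a further pair for Raptor. Arsenite sends it from lysosomes to granules while 7C10 signal stays behind, so lysosomal mTOR does not prove intact mTORC1. Granules with Raptor but no mTOR should cast doubt on the antibody first.

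4. For each antibody, divide mean intensity in the marker mask by that in surrounding cytoplasm. Do not combine the two stains into percentages of total mTOR.

5. Inspect the pattern. Expect mTOR-positive lysosomes to gather beside the nucleus in most stressed cells and a minority of controls. Granules lie outside these clusters, so assign bright spots by marker.

6. Test both antibodies by mTOR knockdown, watching the granules especially. Depleting RagA and RagB should also turn lysosomal staining diffuse.

Support for the antibody difference is qualitative. Epitope accessibility is an untested explanation, and cross-reactivity remains possible. She should recheck the patterns if she changes the cell line, stress or fixative.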